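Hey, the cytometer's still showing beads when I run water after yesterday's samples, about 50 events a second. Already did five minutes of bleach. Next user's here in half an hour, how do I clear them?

Switch to detergent, since bleach doesn't shift stuck polystyrene well. First try a new tube of freshly filtered water, in case your blank has picked up beads.

If they persist, wipe the probe and run warm, facility-approved detergent, such as 1% Contrad, on high for ten minutes. Remove the tube, prime or backflush two or three times, then run water for five minutes. Recheck with another fresh tube, aiming for under about one event a second in the bead gate.

If they're still there, ask the facility manager about a flow cell clean or sample line change, and show the next user where the beads fall, as they may be able to gate them out.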